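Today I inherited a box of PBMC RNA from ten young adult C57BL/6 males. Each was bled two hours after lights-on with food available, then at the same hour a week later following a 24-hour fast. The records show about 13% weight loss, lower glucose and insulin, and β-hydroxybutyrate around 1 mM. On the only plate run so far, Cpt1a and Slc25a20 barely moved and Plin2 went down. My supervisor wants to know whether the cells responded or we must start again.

Nothing here justifies starting again yet. The physiology says these animals fasted, and the plate looks as I should expect for mouse PBMCs at 24 hours. Those three genes are PPARα targets that rise in fasting people. In mice, the first two show no clear rise and Plin2 drops, for reasons that remain unknown.

The informative plate has still to be run. I need to see whether lower insulin was accompanied by repression of the SREBP-1 pathway, so I will measure Srebf1, Insig1 and Scd1.

After checking that the fed samples amplify well within detection limits, I will use ΔCt = target Ct − mean reference Ct, ΔΔCt = fasted ΔCt − fed ΔCt, and fold change = 2^(−ΔΔCt). I will judge the ten together, since animals that start low tend to fall less.

If all three genes decrease, I will keep the samples. If they stay flat, I will investigate baseline food intake, assay sensitivity and cell composition. Support for this panel is thin and varies between labs, so I want our own plate in hand before answering.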